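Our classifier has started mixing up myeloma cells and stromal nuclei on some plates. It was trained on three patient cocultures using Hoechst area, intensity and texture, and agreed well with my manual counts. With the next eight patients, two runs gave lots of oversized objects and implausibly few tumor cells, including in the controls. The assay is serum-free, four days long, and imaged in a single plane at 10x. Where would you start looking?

I'd start with segmentation. Oversized objects plus missing tumor cells suggest that neighboring nuclei are being merged and then called stroma. Overlay the masks on raw control images from a good run and both bad runs, which should quickly separate four possibilities.

If sharp, distinct nuclei share one outline, clumping or crowding is defeating the splitting step. Tighten the watershed settings or try StarDist or Cellpose. For the next plating, strain the cells through 40 µm mesh and check the seeding density.

If dense clumps sit beside holes while stroma-only wells stay intact, the layer has detached and those runs need repeating. Primary leukemia cells added in fresh serum-free medium can cause this, and myeloma might too. Try adding your cells in assay medium conditioned on stroma for three days, as one third of the final volume. Run fresh medium alongside, since the benefit in myeloma is uncertain.

If nuclei are blurred or saturated, fix acquisition. Myeloma cells often sit above the stroma, so check the autofocus offset and try three to five planes about 5 µm apart. Keep Hoechst concentration, staining time and exposure constant.

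If the outlines are right but the labels are wrong, three patients probably didn't capture enough variation in myeloma nuclei. Normalize intensity per plate, retrain across all eleven, and validate by holding out whole patients.

Also count a few fields manually. If tumor cells really are scarce, compare day 0 and day 4, since primary myeloma often survives poorly without serum and staining washes can remove it.

Should nuclear features remain ambiguous, add a viability dye and CD138, remembering that CD138 falls on stressed cells. Merged masks on an intact layer can often be rescued by reanalysis, so try that before spending more patient material.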